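Neuraminidase digestion can erase a fucose effect on protease binding even though the fucose stays attached. In native mass spectrometry of human alpha-1-antitrypsin, the monofucosylated M1V variant gives a higher ratio of elastase complex to free inhibitor than non-fucosylated M1V. Neuraminidase treatment, which strips sialic acid, removes that difference, and it is also absent after trimming the glycans' outer arms. If you digest to simplify the spectrum and measure only afterward, you miss the effect.

A possible explanation, not directly tested, is that core fucose at Asn271 changes how the glycan's sialylated tips contact the reactive center loop. Overall charge loss or the acidic incubation could instead hide the difference by altering elastase capture or signal response. Whatever the cause, measure binding both before and after digestion.

1. Set aside untreated protein. Digest another aliquot with 1 unit of neuraminidase per 50 μg of protein in 100 mM sodium citrate, pH 5.5, overnight at 37°C.
2. Exchange both into 200 mM ammonium acetate and add the same substoichiometric protease dose.
3. Pair peaks differing only by one fucose (146 Da), remembering that two fucoses (292 Da) resemble one sialic acid (291 Da). Analyze genetic variants separately. High resolution makes this workable for M1V and M3, which differ by 14 Da.
4. Divide complex intensity by free inhibitor intensity for each glycoform. Then divide the monofucosylated ratio by the non-fucosylated ratio to get F. Above one, the fucosylated form gives relatively more complex. Repeat independently to estimate scatter.
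5. If F differs between aliquots beyond scatter, judge native binding from untreated protein. If untreated spectra cannot be resolved, limit your conclusions to digested material.

Before relying on digested protein alone, add a third aliquot incubated without enzyme. If F agrees across all three, with scatter smaller than any effect you care about, use digested material for that variant, glycoform pair and protease. Otherwise, keep measuring untreated protein. If the enzyme-free aliquot also shifts, the incubation contributes, so try gentler conditions. A shift only with enzyme cannot distinguish a lost loop contact from overall charge loss.

The loss is established only for M1V with elastase, and it concerns intensity ratios rather than binding constants. M3 shows no detectable fucose effect before or after trimming. Desialylated alpha-1-antichymotrypsin still shows fucose and branching effects with chymotrypsin, so digestion does not always leave glycoforms binding alike.

Digestion remains appropriate for counting fucoses, assigning their linkage with further glycosidases, or studying the digested preparation itself. If your question is how the native protein binds, measure an untreated aliquot before concluding that fucose has no effect.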